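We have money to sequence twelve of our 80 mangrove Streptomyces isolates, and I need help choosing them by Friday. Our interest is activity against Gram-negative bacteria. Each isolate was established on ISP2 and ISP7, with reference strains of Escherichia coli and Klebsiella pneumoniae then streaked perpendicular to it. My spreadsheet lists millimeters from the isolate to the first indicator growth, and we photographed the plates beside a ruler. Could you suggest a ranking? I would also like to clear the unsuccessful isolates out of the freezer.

Rescore the photographs before you rank or discard anything. Your spreadsheet stops at the first growth, but an indicator can flourish next to a producer and fail farther along. An isolate with such a paradoxical zone could erase a long stretch and still rank last.

1. Start with the zeros for Klebsiella on ISP7, where this pattern is known to occur. Its frequency elsewhere is unknown, so review the remaining plates too.
2. Compare each full streak with a producer-free control on medium of the same type and age. Controls must be even throughout, and variation among their replicates sets how much thinning counts.
3. Where suitable images or controls are lacking, repeat the assay. Swab 0.5 McFarland indicator evenly in the longest streaks that fit, about 2 cm apart, and mark both ends. Treat controls identically.
4. Divide each streak into normal, impaired and absent growth, measuring boundaries from the producer's edge. Subtract start from end, and total complete and partial inhibition separately. A bare stretch from 10 to 32 mm would count as 22 mm despite a gap of zero.
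5. Flag streaks that grow better near the producer than farther out. Note whether the nearby growth is confluent or consists of separate colonies, which may be resistant variants.
6. Repeat flagged isolates with fresh inoculum, also swabbing in the opposite direction. True inhibition should return at a similar distance from the producer, while depletion follows the stroke. A dilution series of culture extract can help confirm an inhibitory compound.

Choose your twelve from all isolates with reproducible inhibition anywhere along a streak, comparing the two totals within each medium and indicator. Give a distant zone no bonus, because it establishes neither potency nor mechanism. If repeats run past Friday, submit a provisional list and keep every unresolved isolate frozen.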